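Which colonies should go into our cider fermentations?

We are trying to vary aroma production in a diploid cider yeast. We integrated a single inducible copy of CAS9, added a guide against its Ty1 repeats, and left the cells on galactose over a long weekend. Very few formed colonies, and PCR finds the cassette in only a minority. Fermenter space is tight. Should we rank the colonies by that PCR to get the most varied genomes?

No, include the negatives. It is tempting to think that they never experienced cutting, but the breaks probably caused their cassette loss, altering other chromosomes along the way. Cells that keep cutting mostly die.

Budget for around three changes per survivor, not counting aneuploidy. A pulse of two to four hours followed by glucose should deliver about as many with far less killing, so use that next time. The figure has a narrow basis and may differ in cider strains. Remove the guide plasmid and sequence several candidates before committing fermenters.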